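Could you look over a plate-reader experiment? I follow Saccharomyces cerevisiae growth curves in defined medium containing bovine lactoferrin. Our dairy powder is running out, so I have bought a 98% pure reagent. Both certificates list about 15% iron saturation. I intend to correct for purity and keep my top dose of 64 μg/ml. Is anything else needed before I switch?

Extend your doses to about 1,024 μg/ml. Despite matching iron capacity, intact lactoferrin can be roughly 16-fold weaker than fragment-rich powder, even after iron stripping. Look for fragments in both products by SDS-PAGE at 2 and 100 μg per lane. Then record curves for untreated, iron-depleted and iron-loaded portions of each, remeasuring protein first. Differences within a product show iron's effect, while differences between depleted products show the source's. Powder activity can survive dialysis and vanish with iron without ruling out fragments. Their role remains correlational, so test size fractions before crediting them.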